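A limited resource goes less far as more claimants are added. On test strips using one antibody for both labelling and capture, extra labelled antibody can fade the line. It reaches the target first and probably covers the sites by which the strip would catch it.

Similarly, a second compound added outside cells, expected to hasten a preloaded drug's exit through the transporter OCT1, can slow it. The newcomer possibly builds up inside and occupies the export site. Both additions look helpful but may take something already in demand.

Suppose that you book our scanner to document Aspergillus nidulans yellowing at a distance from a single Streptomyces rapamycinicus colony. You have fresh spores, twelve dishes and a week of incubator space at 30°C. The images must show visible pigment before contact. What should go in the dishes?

The colony's inducer is your equivalent of the capture sites or transporter, and every added hypha is another claimant. Even minimal agar produces dense growth with barely visible colour, possibly through underdosing, so your scans could miss real induction.

Because these claimants grow on the plate, control them through nutrition. We advise keeping the fungus sparse on buffered agar with no added carbon or nitrogen. Cut two 15 mm wells. Fill the fungal well with minimal agar containing 1% glucose and 10 mM nitrate, and the bacterial well with M79 agar. Inoculate each with 1 µL of spores, vary the spacing between dishes, and reserve one for the fungus alone.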